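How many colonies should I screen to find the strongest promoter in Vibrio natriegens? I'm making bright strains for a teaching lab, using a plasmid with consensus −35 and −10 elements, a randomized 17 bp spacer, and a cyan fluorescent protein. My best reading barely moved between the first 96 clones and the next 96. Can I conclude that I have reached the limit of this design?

Not yet. You would see the same plateau if stronger promoters prevented colony formation. Designs like yours can lose a majority of their variants that way, and no amount of screening brings them back.

Repeat the cloning with two companion libraries, one with the spacer shortened to 15 bp and one with the random stretch but no boxes. Keep the DNA quantity and cell batch identical, and do independent assemblies. Your colony count divided by a companion's estimates survival. Be suspicious if it falls below one by more than the replicates vary.

Then sequence a few dozen clones from each. Look for motifs that exceed both their promoterless frequency and chance, which is 1/4^k for k particular bases at a set position. Such motifs may keep cells alive by turning transcription down.

A weak ribosome binding site is no guarantee, since transcription or the RNA could be the problem. The evidence comes from just one E. coli setup, so your libraries may well match, in which case ordinary sampling statistics apply. If they differ, call your winner the strongest recoverable on that plasmid.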